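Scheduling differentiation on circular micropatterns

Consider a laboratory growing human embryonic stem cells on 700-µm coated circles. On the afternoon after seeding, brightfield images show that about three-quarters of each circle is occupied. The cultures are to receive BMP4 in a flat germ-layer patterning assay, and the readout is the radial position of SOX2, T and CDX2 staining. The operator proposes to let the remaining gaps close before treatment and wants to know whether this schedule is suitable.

The usual approach is to wait for complete, even discs and judge the outcome by staining. Its flaw appears when the aim is a central protrusion under SB431542 and CHIR99021. In that protocol, full islands mostly become domes while still showing a SOX2 center and T edge, so induction must begin when they are at least about half covered but not yet full.

Here the inducer is BMP4 and the result is a flat arrangement of cell fates. No protrusion is required, and such assays normally use confluent colonies. The operator's schedule is appropriate, and the work proceeds as follows.

1. Continue feeding with the maintenance medium specified for the assay. Inspect the circles regularly until the cells form a continuous, even layer.
2. Photograph the colonies before treatment. Exclude any that are torn, incomplete or joined to a neighbor, using the same criteria for every condition.
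3. Add BMP4 at the concentration and for the duration established for the line. Keep the medium volume and the interval since seeding consistent, and include an untreated control.
4. Fix the cultures together and stain for SOX2, T and CDX2, with a nuclear counterstain.
5. Image whole colonies with identical settings, avoiding saturated pixels.
6. Locate each colony's center and divide the disc into concentric bands. Subtract background and calculate the mean nuclear intensity of each marker in each band.
7. Plot intensity against radius. Average the colonies within each experiment, then compare independent experiments.

The expected arrangement has SOX2 centrally, a ring of T farther out, and CDX2 toward the perimeter. Staining is a sufficient endpoint because the position of these fates is itself the question, and no claim about three-dimensional shape rests on it. Starting early would depart from the assay's normal conditions to solve a problem that belongs to a different protocol.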